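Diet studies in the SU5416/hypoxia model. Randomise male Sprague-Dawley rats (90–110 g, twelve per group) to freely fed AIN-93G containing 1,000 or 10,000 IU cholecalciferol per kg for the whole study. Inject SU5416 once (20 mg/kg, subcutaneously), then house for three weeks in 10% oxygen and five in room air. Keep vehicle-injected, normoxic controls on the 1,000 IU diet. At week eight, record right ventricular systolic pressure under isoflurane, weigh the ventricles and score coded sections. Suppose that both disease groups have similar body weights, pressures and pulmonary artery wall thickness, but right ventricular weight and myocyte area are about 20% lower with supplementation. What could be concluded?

The first thing I would ask is whether the supplemented rats are simply overdosed, since raised calcium or phosphate could affect the heart and vessels. At roughly 20 g of food a day, they would take in about 200 IU, or roughly 500 to 1,500 IU per kg of body weight as they grow. Overt toxicity in rats generally takes many times that, and calcitriol production is tightly regulated. I would expect higher 25-hydroxyvitamin D with essentially normal calcium. Overdose sufficient to shrink the heart should also reduce appetite and growth, so the similar body weights argue against both toxicity and a general size effect.

The next question is whether equal pressures really mean equal load. Isoflurane lowers pressure in both groups, but that need not cancel if one group's ventricles tolerate it less well, and a weak ventricle can generate an ordinary pressure against a higher resistance. However, attributing 20% less muscle to reduced load would require a substantial, sustained difference that escaped both the catheter and the wall measurements. That is possible, but your data give no reason to favour it.

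Finally, there are no supplemented normoxic controls, so the diet might reduce heart size regardless of disease. A 20% reduction in normally growing rats is implausible, and you already have an internal check in the left ventricle plus septum. If its weight is unchanged, the effect is selective for the overloaded ventricle.

You could conclude that tenfold dietary cholecalciferol, given from induction, attenuates right ventricular hypertrophy in these male rats without detectably reducing pulmonary hypertension or arterial thickening. Organ weight and myocyte area support each other, and the pattern suggests an altered ventricular response to load. It does not establish direct action on myocytes, reversal of existing disease or better function. Because hypertrophy is partly adaptive, calling it beneficial would require cardiac output or echocardiographic measurements.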